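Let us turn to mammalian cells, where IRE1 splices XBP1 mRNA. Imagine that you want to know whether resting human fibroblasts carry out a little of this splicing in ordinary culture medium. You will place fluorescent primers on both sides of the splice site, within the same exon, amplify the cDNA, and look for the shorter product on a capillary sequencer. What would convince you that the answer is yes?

You should want a peak clearly larger than the one you get from genomic DNA. With Arabidopsis bZIP60, such DNA gives a faint spliced-size peak although it was never spliced. We don't know that XBP1 behaves likewise, but a few extra wells are cheap. Put fresh fibroblast genomic DNA replicates, at matching unspliced input, through the same PCR and capillary run. Add a water reaction, and clean up and repeat if it shows the peak. Then say yes only if your cells clear a threshold such as the DNA mean plus three standard deviations.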